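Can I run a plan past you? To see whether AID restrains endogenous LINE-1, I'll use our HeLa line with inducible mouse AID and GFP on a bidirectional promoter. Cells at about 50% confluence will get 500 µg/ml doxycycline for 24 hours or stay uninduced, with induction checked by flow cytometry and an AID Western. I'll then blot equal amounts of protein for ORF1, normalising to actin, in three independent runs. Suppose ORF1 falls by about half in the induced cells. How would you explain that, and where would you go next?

The tempting explanation is that AID lowers LINE-1 RNA or ORF1 protein, but your induced cells differ from the uninduced ones in doxycycline exposure as well as AID. Tet systems normally need roughly 0.1 to 2 µg/ml. Your 500 µg/ml is about 1 mM, hundreds of times higher, so first check whether you meant 500 ng/ml.

Doxycycline inhibits mitochondrial translation at low µg/ml concentrations and slows growth in the tens. At your dose, it will also chelate a meaningful share of the medium's calcium and magnesium and probably depress general protein synthesis. Over 24 hours, I would expect severe stress, rounding and substantial cell death, easily enough to shift ORF1 twofold. Equal loading and actin won't correct for this, because abundant, long-lived actin can hold steady while other proteins fall. Your induction checks won't expose it either, since surviving cells may still make AID, and doxycycline's own fluorescence can add background in flow cytometry.

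GFP is also induced alongside AID, so expression burden could contribute. It seldom halves an unrelated endogenous protein, though, and is a much smaller concern than the drug.

If the dose really is 500 µg/ml, I would attribute the fall most probably to doxycycline toxicity, and three runs would simply reproduce it. Titrate from roughly 10 to 1,000 ng/ml, choose the lowest dose that induces well, and confirm normal viability and growth. Then repeat with parental HeLa, or ideally a GFP-only inducible line, with and without the same dose, checking loading by total protein stain. If ORF1 falls only when AID is expressed, you have evidence of restraint. At that point, compare catalytically inactive AID, measure LINE-1 RNA and ORF1 turnover, and use a retrotransposition reporter to see whether mobility also falls. If you meant 500 ng/ml, an AID effect is much more credible, and you can go straight to those control lines.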